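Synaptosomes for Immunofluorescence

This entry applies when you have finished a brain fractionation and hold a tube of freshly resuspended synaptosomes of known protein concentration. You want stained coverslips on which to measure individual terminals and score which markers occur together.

Your particles are still floating, so formaldehyde would clump them, even if brief, cold and quenched.

1. Minimize pelleting and waiting, because unfixed synaptosomes aggregate too.
2. Fix in PBS with 2–2.5 mM ethylene glycol bis(succinimidyl succinate) (EGS) for 10 minutes, because it adds no visible clumping.
3. Add 50 mM glycine for 30 minutes at 4°C to end crosslinking permanently.
4. Leave on polylysine glass for an hour without spinning, since charge attaches the particles.
5. Check VGLUT1/VGAT staining before scoring colocalization, because double positives suggest aggregates.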